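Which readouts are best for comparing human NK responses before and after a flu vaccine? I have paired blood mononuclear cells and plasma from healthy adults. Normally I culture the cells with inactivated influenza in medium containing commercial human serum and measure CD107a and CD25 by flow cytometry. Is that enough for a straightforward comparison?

Probably not. Antibodies in commercial serum already support both markers, so vaccination barely moves them. CD25 tracks IgG and type I interferon, without evident IL-2 dependence.

To detect cellular changes, compare IFN-γ across visits in one serum lot, used both untreated and protein G-depleted. Group donors by cytomegalovirus status.

To detect antibody changes, keep the baseline cells fixed, swap each donor's pre- and post-vaccination plasma, and read CD107a for each vaccine type. Injected vaccines can boost it, but reports conflict, so test which way yours goes. Subtract antigen-free controls throughout.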